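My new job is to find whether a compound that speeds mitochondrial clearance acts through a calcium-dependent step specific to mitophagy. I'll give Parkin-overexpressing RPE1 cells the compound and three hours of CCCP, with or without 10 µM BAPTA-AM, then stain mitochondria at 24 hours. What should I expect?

I'd be inferring a mechanism from what one blocker abolishes. A blocker that also weakens shared machinery takes away more than its target supplied. In dendrites, T-type calcium channel blockers shrink the voltage spike that opens other channels too, probably exaggerating their target's share.

My shared machinery is general autophagy. I expect the compound's benefit to shrink, but that could happen however it works, and I'd wrongly call it calcium-dependent.

BAPTA-AM at 10 µM can suppress autophagic flux in these cells, while 5 µM, on limited evidence, inhibits clearance without detectable suppression. I'll test 2.5, 5 and 10 µM under each treatment, measuring the normalised LC3-II increase after two hours of 200 nM bafilomycin. Only a dose that keeps this near vehicle goes into the compound experiment.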